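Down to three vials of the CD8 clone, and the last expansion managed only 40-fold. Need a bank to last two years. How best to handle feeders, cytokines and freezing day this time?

I'd thaw one vial into a rapid expansion with fresh feeders and leave the other two untouched. Tired feeders, crowding and late feeding are the most fixable causes of a 40-fold yield, and a healthy clone should manage several hundredfold.

Rest the cells overnight in 50 IU/ml IL-2. Assuming the clone is human, seed each upright T25 with 100,000 viable T cells, 25 million allogeneic PBMCs (40 Gy) and 5 million EBV-transformed B cells (about 80 to 100 Gy). Use 25 ml RPMI with 10% human serum and 30 ng/ml OKT3. Pool PBMCs from three donors if possible, test the clone and B cells for mycoplasma, and keep a feeder-only flask to check irradiation. Without the B-cell line, use PBMCs with 1 μg/ml PHA-L in place of OKT3.

Add 50 IU/ml IL-2 on day 1, wash out the OKT3 on day 4 or 5, then replace half the medium with fresh IL-2 every two or three days. Split to stay below about 1.5 million/ml. Given the last result, I'd add 5 ng/ml IL-15 to half the flasks to support survival.

Freeze around day 12 to 14, as growth slows and the cells round up but viability is still above 90%. Feed the day before. Use cold 90% serum with 10% DMSO, put vials straight into a controlled cooling container at −80°C, and transfer to nitrogen the next day, ideally in two tanks.

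Six flasks at 200-fold give 120 million cells, enough for ten master vials of 2 million and twenty working vials of 5 million. Make future working batches from the masters to limit cumulative stimulation. After a week, thaw one vial and check viability, tetramer staining and a peptide titration.

If growth is still poor, bank what you get and try different serum and feeders before opening vial two. Save a pellet for TCR sequencing regardless, so the specificity can outlive the clone.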